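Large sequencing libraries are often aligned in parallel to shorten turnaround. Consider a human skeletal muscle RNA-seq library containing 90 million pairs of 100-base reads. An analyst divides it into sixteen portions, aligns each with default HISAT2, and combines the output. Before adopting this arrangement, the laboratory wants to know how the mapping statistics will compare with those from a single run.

Expect unique reads to rise by roughly 1–2%, secondary alignments to drop by about a tenth, and alignment rate to gain less than 0.1 percentage point. The splice sites HISAT2 learns during a run apparently create competing placements more often than they resolve ties. Each portion discovers fewer sites, so some multimapped reads pass as unique. The gain therefore does not demonstrate better accuracy. Because the supporting evidence is narrow, also align the library intact and calculate 100 × (combined − intact) / intact for both unique reads and secondary alignments.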